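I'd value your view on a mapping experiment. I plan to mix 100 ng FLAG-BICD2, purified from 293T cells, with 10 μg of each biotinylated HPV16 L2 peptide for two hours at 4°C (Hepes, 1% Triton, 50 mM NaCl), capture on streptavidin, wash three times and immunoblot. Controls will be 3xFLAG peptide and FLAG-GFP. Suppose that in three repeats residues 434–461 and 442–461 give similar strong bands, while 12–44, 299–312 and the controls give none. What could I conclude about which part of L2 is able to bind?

Peptide pull-downs work best for short linear motifs that bind without the rest of the protein's fold. The L2 C-terminus suits this approach because it is flexible and uses short trafficking motifs. The negative peptides could lack necessary structure or flanking residues, so their failure says less about those regions in intact L2.

The method also assumes that capture reflects the partner rather than its tag. Residues 442–461 include the basic RKRRKR stretch, which could attract acidic FLAG at 50 mM NaCl. Tag binding strong enough to explain the bands should also recover FLAG-GFP, however, so that explanation is unlikely. Charge may still contribute to binding BICD2 itself, but that concerns the mechanism and leaves the location unchanged.

Peptide is in roughly several-thousandfold molar excess, with nanomoles facing about one picomole of BICD2. Similar bands could therefore conceal different affinities.

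The supported conclusion is that L2 residues 442–461 are sufficient to bind the purified BICD2 preparation under these conditions, with 434–441 dispensable. Residues 12–44 and 299–312 show no detectable binding as isolated peptides. Binding is probably direct, although a partner copurifying from 293T cells is not excluded. Showing that this segment is necessary in full-length L2 would require mutating it there.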